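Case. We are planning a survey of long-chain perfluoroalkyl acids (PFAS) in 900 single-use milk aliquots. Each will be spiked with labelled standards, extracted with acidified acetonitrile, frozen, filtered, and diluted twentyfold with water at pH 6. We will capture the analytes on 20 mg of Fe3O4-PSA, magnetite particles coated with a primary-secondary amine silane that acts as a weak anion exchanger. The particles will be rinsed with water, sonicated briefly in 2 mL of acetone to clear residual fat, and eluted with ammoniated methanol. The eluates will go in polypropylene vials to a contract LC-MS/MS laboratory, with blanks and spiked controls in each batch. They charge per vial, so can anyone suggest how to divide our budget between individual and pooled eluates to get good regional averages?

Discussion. The pooling arithmetic only matters if the eluates contain the analytes, so I should follow them through the procedure first. Acidified acetonitrile is a reasonable extractant. Twentyfold dilution weakens the solvent, and at pH 6 the amines should be protonated and the acids anionic, which favours capture. Long chains can stick to vessel walls from water, but labelled standards added at the start should track that. Background contamination is covered by the blanks.

Then comes the acetone. It is meant to remove only fat, yet it also changes everything holding the analytes on. Long-chain acids probably bind to this short amine coating partly by charge and partly because their fluorinated tails avoid water. Acetone removes the second contribution, dissolves these compounds well, and can react with primary amines to form less basic imines. Conventional weak anion exchange cartridges do retain PFAS through an organic wash, which gives me some comfort. But I cannot assume the same of 20 mg of silanised magnetite, carrying competing milk anions and sonicated in 2 mL of unbuffered solvent. I think there is a substantial risk that the rinse acts as an elution and the PFAS leave with the fat.

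Would the controls save the survey? The labels would correct a moderate loss, but they cannot restore a signal that has fallen below detection, and milk concentrations are usually low. Spiked controls would reveal the failure only when the contract laboratory reported, possibly after hundreds of irreplaceable aliquots had been consumed. Pooling nearly empty eluates would not help either.

I would therefore spend the first dozen or so vials on spiked shop milk, processed with and without the acetone step, submitting the acetone rinses as well as the final eluates and asking for absolute recoveries by chain length. If the analytes are in the acetone, that rinse goes. Once recovery is shown, I would put roughly four fifths of the remaining budget into several independent, equally sized pools per region and the rest into randomly chosen individuals. Until then, the 900 aliquots stay frozen.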